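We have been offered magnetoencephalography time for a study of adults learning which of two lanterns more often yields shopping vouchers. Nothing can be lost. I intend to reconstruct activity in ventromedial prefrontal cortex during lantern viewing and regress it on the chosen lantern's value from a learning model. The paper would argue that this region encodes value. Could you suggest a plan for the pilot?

Add a confidence rating between choice and feedback. In fMRI of young adults learning from monetary gains and losses, confidence rises with fitted value and predicts this region's activity better. That advantage isn't established for your instrument or for reward-only learning, but if it carries over, value alone would take credit for variance it shares with confidence.

Z-score both variables within participant and run, and enter them in one regression without orthogonalisation. Losing the value effect would not exclude value coding. Claim value beyond confidence only if its coefficient stays significant.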